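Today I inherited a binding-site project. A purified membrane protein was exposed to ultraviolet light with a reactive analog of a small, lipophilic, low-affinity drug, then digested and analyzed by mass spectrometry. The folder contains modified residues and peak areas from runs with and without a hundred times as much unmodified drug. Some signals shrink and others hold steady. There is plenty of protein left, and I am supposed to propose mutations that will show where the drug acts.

I am tempted to keep only the shrinking signals, but a hundredfold excess does not guarantee displacement. At equilibrium, the surviving fraction is (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and drug, and Kp and KL are their dissociation constants. With 10 μM probe, Kp of 1 μM, 1 mM drug and KL of 200 μM, a real site keeps 11/16 of its label. If both molecules fit together, it might keep all of it. So protection will move a site up my list, and a steady signal will leave the question open.

First I will list all confident adducts and mark uncovered regions untested. For each peptide, efficiency is labeled area over labeled plus unlabeled area.

Next comes a titration over the probe's active range, perhaps 3, 10, 30 and 100 μM. I want curves that rise early and flatten. Their heights tell me less, since local chemistry affects yield. I will replicate competition at low probe and retry resistant sites at the lowest level I can measure.

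Protected sites that label at low concentration form my top tier. Reproducible, unprotected ones that also label there form the second, advancing with support from structures, simulations or function. Nonsaturating sites and those seen only at high doses come last. Any site drops if deleting its domain spares the drug response.

Then I will dock probe and drug in the drug-stabilized conformation, allowing one or two helical turns between adduct and pocket. I will mutate the lining and measure baseline function and drug response. Any leftover response sends me back to tier two.

The evidence that real sites get missed is thin, and some steady signals will be probe-specific or nonspecific. I will report them as unresolved and check that my ranking retains any independently known site.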